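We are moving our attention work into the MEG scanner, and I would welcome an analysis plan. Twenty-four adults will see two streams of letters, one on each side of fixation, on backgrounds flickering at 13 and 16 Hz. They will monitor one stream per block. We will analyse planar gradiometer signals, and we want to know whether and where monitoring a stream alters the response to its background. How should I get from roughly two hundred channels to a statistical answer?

Keep the whole array in the attention test. The tempting shortcut is to reduce it to the few sensors with the largest flicker response, but that assumes attention acts where the response peaks. The assumption is the same in MEG as in EEG, and selecting from pooled blocks does not remove it.

It is known to fail in adult EEG scalp current density with constant lower-field flicker at 10 Hz on the left and 12 Hz on the right. There, responses peak contralaterally and the attention increase appears ipsilaterally. Your instrument and frequencies may give a different layout, so let the analysis find the location.

1. Cut the blocks into epochs aligned to flicker phase, with equal numbers per condition. Calculate evoked power and inter-trial coherence for each gradiometer, then combine the values within each pair.
2. For each participant and tag, subtract the map obtained when that stream was ignored from the map obtained when it was monitored.
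3. Define neighbours from your helmet's geometry and run a two-tailed cluster-based permutation test across all sensor positions. Swap condition labels at random within participants 1,000 times, and compare the observed clusters with the most extreme cluster from each permutation.
4. Put the monitored, ignored and difference maps in one figure.
5. Find the peak sensors in the pooled data, and compare their attention difference with that of the matching sensors over the other hemisphere, at the tag and the bins on either side.

A difference that is greatest at the peak means peak sensors are adequate there. A reliably greater difference on the other side, specific to the tag and also seen in coherence, means they underestimate the effect. A power change spread over neighbouring frequencies without better coherence points to ongoing rhythms instead.

Base your conclusion about attention on the full-array test, and report the sensor comparison alongside it.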